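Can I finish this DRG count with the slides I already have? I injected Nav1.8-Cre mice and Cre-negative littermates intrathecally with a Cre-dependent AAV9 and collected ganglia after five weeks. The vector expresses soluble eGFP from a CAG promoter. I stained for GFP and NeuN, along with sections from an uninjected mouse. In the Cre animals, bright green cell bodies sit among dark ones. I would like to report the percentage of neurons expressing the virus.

A hasty answer would write off perfectly usable slides and send you to buy an in situ hybridisation kit. That advice belongs to weak constructs, such as GluCl with a fluorescent tag fused to the channel. After intrathecal delivery, those can leave too little protein in each neuron for an antibody to distinguish positives, and probing the tag's mRNA becomes the better way to count.

Your vector makes soluble eGFP, which builds up throughout the cytoplasm, and your cells already fall into bright and dark groups. Go ahead with the immunostained sections.

Photograph everything at the same settings and draw outlines in the NeuN channel, so that green cells do not attract your attention first. Measure GFP intensity within each outline, and set one cutoff using the stained, uninjected tissue as background. Score at least 300 or so neurons per animal, then divide the GFP-positive number by the total. Apply that cutoff to your injected Cre-negative littermates too, and report their percentage alongside as the measure of leak.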